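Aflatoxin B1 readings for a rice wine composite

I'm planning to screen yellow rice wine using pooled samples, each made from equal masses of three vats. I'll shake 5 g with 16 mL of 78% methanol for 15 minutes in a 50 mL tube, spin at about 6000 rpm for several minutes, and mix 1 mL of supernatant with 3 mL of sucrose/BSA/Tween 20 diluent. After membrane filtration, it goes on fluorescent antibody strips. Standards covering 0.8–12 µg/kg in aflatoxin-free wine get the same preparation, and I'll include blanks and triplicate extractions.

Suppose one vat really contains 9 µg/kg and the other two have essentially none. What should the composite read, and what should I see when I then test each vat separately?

Let's follow the toxin from the vat. At these levels it is dissolved, so mixed wine samples evenly, without the hot spots we get in grain. Equal masses at 9, 0 and 0 give 3 µg/kg, putting 15 ng in our 5 g portion. Adding the methanol gives one liquid phase of roughly 21 mL, and mild shaking won't degrade the toxin.

Could the spin change what we recover? Dissolved aflatoxin cannot sediment at this speed, and roughly 60% methanol keeps it largely off the small pellet. A somewhat weaker spin leaves more fine particles, but we filter those out, so modest changes in speed or time should barely matter.

Next we dilute fourfold, to roughly 0.18 ng/mL. The membrane could adsorb some toxin, but our wine standards pass through the same steps, so proportional losses cancel, as do the dilution and methanol's effect on the antibody.

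We should therefore read about 3 µg/kg for the composite. Separately, one vat should read about 9 µg/kg and the other two below 0.8 µg/kg, like the blanks. Because pooling dilutes a single bad vat threefold, we should trigger individual testing at no more than one third of the per-vat limit.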